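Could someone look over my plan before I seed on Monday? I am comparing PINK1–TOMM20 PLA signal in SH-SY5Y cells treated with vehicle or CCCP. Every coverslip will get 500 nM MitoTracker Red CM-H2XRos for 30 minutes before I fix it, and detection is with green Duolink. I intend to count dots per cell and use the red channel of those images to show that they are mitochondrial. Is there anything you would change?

Yes, take the MitoTracker off the coverslips you will count. It can suppress PLA spot numbers. CCCP collapses the membrane potential that drives dye uptake, so vehicle cells could lose more spots and make your treatment effect look larger.

Grow a second, parallel coverslip per condition for the dye, and carry both through the assay together. Use that one for overlays in individual optical sections, expecting fewer dots and weak red staining after CCCP.

For quantification, collect full-depth stacks from the unstained cells and maximum-project them. Set a single cutoff from dye-free controls lacking a primary antibody, ideally also PINK1 knockout cells, then divide total dots by nuclei. Because potential differs here, assess mitochondrial area by immunofluorescence on additional coverslips. If it changes, also give mean dots per cell over mean area per cell.

This interference is not well characterized. If you need both readouts in one cell, image both sets identically and calculate loss = 1 − (stained/unstained spots per cell). Combine them only if losses are small beside your effect and similar across treatments.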